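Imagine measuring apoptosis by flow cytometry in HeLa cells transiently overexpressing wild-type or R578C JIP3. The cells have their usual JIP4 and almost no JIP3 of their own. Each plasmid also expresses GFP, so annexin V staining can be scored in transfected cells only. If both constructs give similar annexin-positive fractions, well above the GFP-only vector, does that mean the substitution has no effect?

Repeat vector, wild type and R578C under both control and JIP4 siRNA before interpreting the match. The need follows from what the cytometer counts.

For each siRNA, call the annexin-positive fractions E for vector, W for wild type and M for variant. The death added by each construct is W − E or M − E. Annexin staining records that a cell is dying without recording what its death depended on, so equal values need not mean equivalent proteins. Gating on GFP does not change this.

In HeLa cells, wild-type toxicity depends on the paralog JIP4, while R578C stays toxic after JIP4 knockdown. Knockdown therefore shrinks W − E and leaves M − E high, opening a gap. That gap does not prove a new mechanism, since R578C might be a stronger version of the same activity.

Unequal expression could also open a gap, so blot for matched JIP3 across conditions as well as JIP4 depletion. If only wild type is relieved and a second siRNA agrees, keep the knockdown and read the result as support for a toxic gain of function.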